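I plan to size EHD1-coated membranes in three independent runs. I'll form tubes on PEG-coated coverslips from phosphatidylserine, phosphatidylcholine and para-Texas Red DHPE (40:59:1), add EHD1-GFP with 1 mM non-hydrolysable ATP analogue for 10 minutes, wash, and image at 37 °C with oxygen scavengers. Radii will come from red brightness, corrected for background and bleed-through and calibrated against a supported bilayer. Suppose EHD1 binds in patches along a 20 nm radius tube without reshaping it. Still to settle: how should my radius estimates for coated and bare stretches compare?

Let's start with what the red signal measures. A tube of 20 nm radius is far narrower than the microscope's resolution, so we collect light from its whole circumference. Brightness per unit length is then proportional to radius, dye density and light output per dye molecule. We have fixed the radius by supposition, so we need to ask whether EHD1 changes either of the other two.

Could the coat change the dye's output? A protein binding to 40% phosphatidylserine can shift the surface potential and therefore the local pH. That would matter with the ortho isomer of Texas Red DHPE, which is pH sensitive, but we are using the para isomer, which is essentially insensitive. To read 20 nm as 24 nm, we would need 20% brightening, and this mechanism should supply nothing close to that.

Next we draw GFP beside the membrane and consider energy transfer. Some is possible, but it adds red emission only when GFP is excited. If we image the channels sequentially, the yellow light used for Texas Red barely excites GFP, and we are already correcting for ordinary bleed-through.

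Could the coat gather or exclude the labelled lipid? EHD1 may favour phosphatidylserine at its contact points, but those occupy a small part of the outer leaflet, and roughly half our dye is in the inner leaflet. Even a 10% change in total signal would need roughly a 20% change across the outer leaflet. That is unlikely in a fluid membrane with no curvature difference to drive sorting.

So we should get essentially the same radius for coated and bare stretches, about 20 nm, with any bilayer calibration offset shared by both. Along each tube, we expect green patches over a flat red profile, giving a coated-to-bare radius ratio close to one.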